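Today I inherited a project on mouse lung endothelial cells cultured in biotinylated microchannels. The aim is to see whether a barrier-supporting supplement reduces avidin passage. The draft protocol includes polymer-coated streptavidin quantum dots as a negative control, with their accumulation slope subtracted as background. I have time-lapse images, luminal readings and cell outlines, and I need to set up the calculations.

Before subtracting anything, I need to know where each probe goes. The draft assumes that a particle much bigger than avidin must barely cross, which follows only if both face the same junctional sieve. Streptavidin dots seem to take a path through the cells themselves, with far more surface available. Their baseline apparent permeability can exceed avidin's about fourfold. Subtracting it could leave me with negative permeability in perfectly healthy cultures.

I will calculate each tracer independently as P = (dI/dt)(V/A)/I₀. Here I is the captured signal, I₀ is the luminal signal in that segment, and V/A is channel volume divided by wall area. Background will come from biotin-free channels.

I will then map deposits onto the outlines, treating border lines as junctional and a diffuse spread as possibly transcellular. I cannot assume mouse lung cells behave this way, since the evidence is limited. Removing the cells should show whether the dots were captured underneath or merely retained inside.

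The supplement's effect on junctions will rest on avidin, with phycoerythrin-NeutrAvidin added if I need a larger probe.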